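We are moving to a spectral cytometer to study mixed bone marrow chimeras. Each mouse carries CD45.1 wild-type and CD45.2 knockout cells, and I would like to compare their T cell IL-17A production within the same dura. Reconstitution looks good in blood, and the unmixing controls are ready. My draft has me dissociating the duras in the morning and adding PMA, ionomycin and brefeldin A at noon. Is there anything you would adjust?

Yes, swap those two steps. Put each undigested dura straight into the stimulation medium for four hours at 37°C. Follow with 30 minutes of collagenase D and DNase I, then filter and stain. Activating dural cells after dissociation is said to kill considerably more of them, and you are already dividing a scarce population between two genotypes. Spectral detection cannot recover those lost cells. The advantage has not been quantified, so pilot both schedules on spare matched duras, checking viability, cytokine signal and live T cell yield before using your chimeras.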